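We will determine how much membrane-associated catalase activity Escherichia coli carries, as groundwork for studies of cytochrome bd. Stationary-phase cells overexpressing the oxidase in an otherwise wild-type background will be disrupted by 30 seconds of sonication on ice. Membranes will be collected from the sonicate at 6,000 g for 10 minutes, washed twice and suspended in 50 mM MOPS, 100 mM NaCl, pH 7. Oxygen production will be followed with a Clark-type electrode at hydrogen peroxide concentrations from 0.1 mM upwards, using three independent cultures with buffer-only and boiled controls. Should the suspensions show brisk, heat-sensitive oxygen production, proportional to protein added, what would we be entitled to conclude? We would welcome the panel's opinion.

The detail that stands out is the centrifugation. Ten minutes at 6,000 g is a spin for collecting intact cells and large debris. The small membrane vesicles made by sonication generally need about 100,000 g for an hour, so most would be discarded with the supernatant. Moreover, 30 seconds of sonication is likely to leave many stationary-phase cells unbroken. The proposed membrane fraction would be rich in whole cells.

This matters because the strain retains both soluble catalases, KatG and KatE, the latter being strongly induced in stationary phase. Two washes would remove most free enzyme, but none of that enclosed in cells. Peroxide readily crosses the envelope, and catalases turn over so quickly that even a modest number of surviving cells could supply the entire signal.

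Brisk, heat-sensitive oxygen production proportional to protein is thus what we would expect even if the membranes had no catalase activity at all. The buffer and boiled controls cannot distinguish the two sources, and three cultures would simply reproduce the same carry-over. The applicants could conclude that their pellet contains catalase activity, but could assign it neither to membranes nor to cytochrome bd.

We recommend breaking the cells more thoroughly, removing survivors with one or two low-speed spins, and collecting membranes from the cleared supernatant by ultracentrifugation. Activity should be followed through the washes alongside a cytosolic marker, such as glucose-6-phosphate dehydrogenase, assayed with detergent to expose any enzyme trapped in vesicles. Because traces of soluble catalase could still dominate, the decisive experiment should use a katE katG double mutant, comparing membranes with and without the overexpressed oxidase. The preparation needs revising before it can answer the question posed.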